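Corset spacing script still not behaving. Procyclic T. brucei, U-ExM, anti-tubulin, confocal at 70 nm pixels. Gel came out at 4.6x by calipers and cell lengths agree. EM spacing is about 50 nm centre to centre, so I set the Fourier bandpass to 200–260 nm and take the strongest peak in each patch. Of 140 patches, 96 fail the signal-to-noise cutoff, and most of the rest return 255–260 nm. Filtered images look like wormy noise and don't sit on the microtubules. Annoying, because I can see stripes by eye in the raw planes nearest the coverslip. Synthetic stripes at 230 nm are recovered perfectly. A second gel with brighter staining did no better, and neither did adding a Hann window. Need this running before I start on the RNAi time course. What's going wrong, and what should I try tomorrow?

Your band is most likely too low. Structures in one cell can expand by different amounts, and corset spacing can grow more than the gel even when cell lengths agree with the calipers. Expect roughly 300 nm, which your filter removes, though this needs checking with your protocol. Peaks piling up at the band edge suggest you are picking the highest point on a slope, and narrowly filtered noise looks wormy. Your synthetic test passes because 230 nm is inside the band.

Tomorrow, use your existing images first. In ten clearly striped patches, draw a line about 10 pixels wide across the stripes in one raw plane, and divide the distance between the outer peaks by the number of intervals. Compare that with each patch's unfiltered spectrum, searching roughly 180 to 600 nm.

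1. If the period is around 270 to 350 nm, the band is wrong. Recentre it on your mean, allowing for variation along the cell (240 to 380 nm is a reasonable start). Subtract a smooth spectral background and reject peaks at either boundary. The filtered image should sit on the microtubules, and removing that band should largely erase them.
2. If it is 450 nm or more, or irregular, you are probably seeing unresolved groups of microtubules or gaps between them. That isn't neighbour spacing, so you need better resolution.
3. If it really is about 230 nm, near the confocal limit, check what the script receives. Deep projections and curved edges mix spacings and orientations, so use only the flat surface nearest the coverslip, in patches about 2 µm across. Confirm that it uses 70 nm pixels, and look for a pair of spectral spots, since radial averaging dilutes them.

If contrast is marginal, try your highest-NA water objective, a green dye, a 0.4 to 0.6 Airy unit pinhole and 40 to 50 nm pixels, with the gel held on poly-lysine. Failing that, move to Airyscan, SIM or STED, or to iterative expansion.

Dividing by 4.6 won't reliably give native spacing. Report the apparent local factor (period divided by 50 nm) beside the gel factor, remembering that EM shrinkage can inflate it, and compare RNAi cells with identically prepared controls.

Before the time course, check the script against about 20 hand-measured patches and some unstriped background. Record the failure rate per condition too, because a disordered RNAi corset could otherwise vanish from your results.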